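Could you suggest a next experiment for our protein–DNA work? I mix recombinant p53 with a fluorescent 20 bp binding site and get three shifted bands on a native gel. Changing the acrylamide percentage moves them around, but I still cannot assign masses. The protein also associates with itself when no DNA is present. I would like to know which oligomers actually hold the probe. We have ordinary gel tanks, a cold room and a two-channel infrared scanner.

You can read size and DNA content from the same SDS gel if you crosslink gently first. You might expect the detergent to strip off the probe, since glutaraldehyde hardly reacts with duplexes, but mildly fixed p53 carries short DNA along with it. Native mobility cannot give you those sizes because it also depends on charge and shape.

Combine up to 2.5 µg protein with up to 250 ng probe in 50 µl for 15 minutes at 25°C. Treat with fresh 0.025% glutaraldehyde for 20 minutes, add SDS buffer, and load without heating. Run a 4–12% MOPS gel in your cold room at 150 V for about 3.5 hours. Image the fluorescence, stain the protein, and superimpose the pictures.

Look for probe at roughly 260 kDa, which is the tetramer, and at its multiples. Even nonspecific DNA labels the first of these bands, so judge specificity from the upper ones and from a competitor in your second channel. Protein alone and a binding-defective mutant should give ladders without fluorescence. The intensities will not give you affinities or absolute DNA counts.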